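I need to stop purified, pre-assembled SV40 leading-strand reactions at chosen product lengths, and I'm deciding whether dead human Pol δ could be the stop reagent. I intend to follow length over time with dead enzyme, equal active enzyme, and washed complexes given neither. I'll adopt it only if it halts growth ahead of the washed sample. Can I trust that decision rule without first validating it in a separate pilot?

Yes. Your washed sample shows when the resident polymerase quits naturally, and the active sample shows what extra polymerase does. Together with the timing, they distinguish an imposed stop from a block on later extension. A single late lane would make the dead enzyme look like an effective brake in either case.

Add 30 nM of each competitor as synthesis begins, include a few other dead-enzyme doses, and take closely spaced early samples. In the same run, put dead enzyme into one tube before assembly. It should inhibit there, and if it doesn't, verify the mutant.

Expect your rule to reject the reagent. In this system, dead Pol δ takes over only after the working enzyme dissociates. That takes minutes with T-antigen, counting pauses, despite the seconds seen for Pol δ–PCNA alone. Products will grow normally before leveling off, and raising the dose won't set their length.

Use the same growth curves to choose an incubation time for each target size, then stop those reactions with excess EDTA and SDS.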